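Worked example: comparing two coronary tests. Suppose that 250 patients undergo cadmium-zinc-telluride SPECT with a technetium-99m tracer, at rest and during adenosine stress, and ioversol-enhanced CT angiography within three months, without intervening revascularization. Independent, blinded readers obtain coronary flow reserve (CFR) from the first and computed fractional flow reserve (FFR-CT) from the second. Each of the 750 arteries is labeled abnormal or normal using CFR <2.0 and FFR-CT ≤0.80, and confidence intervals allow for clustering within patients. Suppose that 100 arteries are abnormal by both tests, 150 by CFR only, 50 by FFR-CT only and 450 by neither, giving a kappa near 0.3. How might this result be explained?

The obvious reading is that the tests agree only modestly because they measure different things. They concur in 550 of 750 arteries, or 73%, against 60% expected by chance. FFR-CT estimates the pressure lost along an epicardial artery, whereas CFR reflects how far flow can rise through the artery and its microcirculation together. The 150 arteries abnormal only by CFR could reflect microvascular dysfunction, diffuse disease or high resting flow. The 50 abnormal only by FFR-CT could have a stenosis with a responsive bed downstream, so that flow still doubles despite the pressure drop. Measurement error in both methods adds further disagreement.

Could the cutoff of 2.0 have created this picture? CFR flags 250 arteries and FFR-CT only 150, and unequal totals do limit kappa. Here, however, the ceiling is about 0.67, twice the observed value. The disagreement also runs both ways. Lowering the cutoff cannot recover any of the 50 FFR-CT-only arteries and will add to them, while raising it enlarges the CFR-only group.

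Suppose we lowered it until each test flagged 150 arteries. If, as a rough illustration, 70 to 80 of the original 100 remained abnormal by both, kappa would be about 0.33 to 0.42. Even if all 100 remained, it would reach only 0.58, and that would require every reclassified artery to come from the CFR-only group. For the cutoff to be hiding close agreement, the two measurements would have to rank arteries almost identically, which they cannot do when 200 are discordant in opposite directions.

The first reading therefore holds. Another reasonable cutoff would shift kappa somewhat, but the tests would still show limited agreement. They describe related but distinct aspects of coronary physiology, each with some error, and one cannot stand in for the other.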